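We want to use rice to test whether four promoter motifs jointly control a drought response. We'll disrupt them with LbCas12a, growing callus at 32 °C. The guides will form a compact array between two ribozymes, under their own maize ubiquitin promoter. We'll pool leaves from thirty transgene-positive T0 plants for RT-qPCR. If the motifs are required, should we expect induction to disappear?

Your readout treats carrying a tool as equivalent to that tool having finished its work. Capable components make this easy to assume, but they don't guarantee an effective whole, and any untouched material in a pooled sample pulls the average towards normal.

Here the untouched material would be intact promoter alleles. With your guide layout, most rice lines may fall short of biallelic editing at all four sites. Induction could therefore persist in the pool, and you might dismiss motifs that really are required.

Cas12a's own array processing doesn't reliably replace ribozymes at each guide, even with a strong promoter. For unknown reasons, near-complete editing comes when a dedicated Pol II cassette is paired with individually flanked crRNAs. Not every lab sees the same ranking, so confirm it with your targets.

Retain the separate ubiquitin cassette, and fill it with four hammerhead-crRNA-HDV units by Golden Gate assembly. Before pooling, sequence every site in all thirty plants, distinguishing biallelic edits from monoallelic and chimeric ones. Measure induction only in plants with both copies of all four motifs disrupted.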